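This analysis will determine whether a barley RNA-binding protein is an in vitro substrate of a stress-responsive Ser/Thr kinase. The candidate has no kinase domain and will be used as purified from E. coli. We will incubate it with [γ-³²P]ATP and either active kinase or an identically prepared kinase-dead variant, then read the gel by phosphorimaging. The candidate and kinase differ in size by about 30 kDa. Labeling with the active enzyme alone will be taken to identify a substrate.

Compare label in the candidate's band between the active and kinase-dead reactions at equal loading. That contrast decides the question.

Proteins from E. coli can arrive with Ser/Thr phosphate attached, as the ligase SINA2 does. This matters when a preparation is called unphosphorylated, or its starting activity is called independent of phosphate, and such claims need phosphatase-treated and rephosphorylated samples. Our readout, however, is radioactivity. Any phosphate acquired before the assay is unlabeled, so the image reports only what is transferred in the tube. The standard procedure applies.

1. Dispense equal amounts of candidate into reactions containing active kinase, the same amount of kinase-dead enzyme, or no enzyme.
2. Include active kinase alone to locate its autophosphorylation band and any labeled fragments. If the candidate has a fusion tag, also test the free tag with active kinase.
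3. Start all reactions from one labeled ATP mix in the kinase's usual buffer, and incubate them for the same time at the same temperature.
4. Stop with SDS sample buffer, separate the proteins by electrophoresis, and stain to confirm loading.
5. Dry and image the gel without saturating the signal. Align the image with the stain, subtract local background, and normalize the label to the amount of candidate.
6. Repeat with independent protein preparations.

The conclusion concerns the kinase's ability to add phosphate to this protein, and a positive result holds whether or not some sites were occupied beforehand. We will use the candidate as purified, with no phosphatase step, and call it an in vitro substrate if its band is reproducibly labeled by active kinase and the controls show no corresponding labeling.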